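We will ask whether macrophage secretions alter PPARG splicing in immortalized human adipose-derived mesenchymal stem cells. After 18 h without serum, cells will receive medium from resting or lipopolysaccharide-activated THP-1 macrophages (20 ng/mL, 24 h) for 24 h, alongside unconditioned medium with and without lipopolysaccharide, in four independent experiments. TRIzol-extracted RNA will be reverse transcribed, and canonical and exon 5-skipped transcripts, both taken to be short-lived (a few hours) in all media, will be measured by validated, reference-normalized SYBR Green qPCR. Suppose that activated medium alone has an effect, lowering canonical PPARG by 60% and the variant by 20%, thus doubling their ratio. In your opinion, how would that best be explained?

Reference-normalized qPCR measures transcript abundance, which reflects both production and decay. Canonical and exon 5-skipped PPARG come from a common precursor, so at steady state their ratio depends on how that precursor is spliced and on their relative stability. The overall transcription rate cancels out.

Could transcription simply have fallen, with a longer-lived variant lagging behind the canonical message? That would require sampling while much of the original RNA remained. With half-lives of roughly three hours, 24 hours allows about eight half-lives and leaves under 1% of the starting pool. Both transcripts should have settled at their new levels, and a fixed difference in stability would affect treated and control ratios equally. Unequal decay after a drop in transcription therefore cannot reasonably account for the doubling.

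The best explanation is that factors secreted by activated macrophages lower overall PPARG expression and shift splicing toward exon 5 skipping. For example, a general fall to 40% of control, combined with a doubling of the share of transcripts that skip exon 5, would give approximately the stated values if the variant is a minor species. The variant becomes relatively enriched even though its absolute amount declines.

The inactive resting medium shows that macrophage activation is needed, while the lipopolysaccharide control shows that the stimulus alone is insufficient. Inflammatory cytokines such as TNF are plausible mediators, although this experiment does not identify which factor is responsible.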